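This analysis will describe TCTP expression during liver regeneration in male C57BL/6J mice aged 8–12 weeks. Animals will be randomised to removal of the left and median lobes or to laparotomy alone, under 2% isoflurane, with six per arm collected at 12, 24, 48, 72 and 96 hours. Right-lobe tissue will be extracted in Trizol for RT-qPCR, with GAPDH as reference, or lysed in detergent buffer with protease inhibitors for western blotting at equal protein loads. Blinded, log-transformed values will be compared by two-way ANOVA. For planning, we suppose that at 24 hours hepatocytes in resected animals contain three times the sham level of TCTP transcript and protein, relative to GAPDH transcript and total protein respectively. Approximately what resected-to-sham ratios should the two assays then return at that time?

Both assays measure whole tissue, so each ratio will be an average across cell types, weighted by their contributions to the extract. This raises the question of whether macrophages, endothelial cells and other non-parenchymal cells could materially dilute or mimic the hepatocyte change. They make up roughly 30 to 40% of liver cells by number, but they are small. Hepatocytes supply roughly 85 to 90% or more of the RNA and protein, and TCTP is a widely expressed, abundant gene product with no reason to be concentrated mainly in the minority populations.

If hepatocytes supply 85 to 90% of the sham TCTP signal and triple their level while other cells remain unchanged, the tissue ratio will be about 2.7 to 2.8. If the other cells also respond, it will move closer to three. For those cells to produce a threefold tissue increase alone, their TCTP would have to rise roughly 15- to 20-fold. Nor should the cell mixture shift much by 24 hours, since the main wave of hepatocyte DNA synthesis in mice comes at around 36 to 48 hours, non-parenchymal proliferation follows later, and infiltrating leukocytes add little mass. The gap between 2.7 and 3 is smaller than six animals per arm are likely to resolve, so whole-lobe extracts are adequate for this purpose.

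The supposed increases are already expressed relative to GAPDH transcript and total protein, the same denominators that the assays use, so no further correction is needed. The 24-hour contrast from the ANOVA will be back-transformed to a ratio of geometric means with its confidence interval. Both assays should return a resected-to-sham ratio of approximately three, seen as a ΔΔCt of about −1.5 cycles by RT-qPCR and a nearly threefold stronger band on a blot read within its linear range.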